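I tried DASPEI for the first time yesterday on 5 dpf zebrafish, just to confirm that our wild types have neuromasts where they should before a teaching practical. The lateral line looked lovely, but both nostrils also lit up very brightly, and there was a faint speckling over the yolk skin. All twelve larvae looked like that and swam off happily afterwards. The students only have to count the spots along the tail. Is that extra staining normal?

Yes, that is normal. DASPEI also labels the olfactory epithelium, so bright nostrils are expected. The speckles over the yolk are almost certainly ionocytes, skin cells that take up the dye because they are rich in mitochondria.

Neither will interfere with tail counts, so keep your protocol as it is. Give the students one of your images and ask them to count the distinct, bright clusters along one side, ignoring fine speckles. Neuromasts on the far side can show through, so have them focus on the near surface. The nostrils make a handy check that the stain has worked.

On the day, use fresh dye, keep it dark and stain in batches shortly before viewing, as the signal fades.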